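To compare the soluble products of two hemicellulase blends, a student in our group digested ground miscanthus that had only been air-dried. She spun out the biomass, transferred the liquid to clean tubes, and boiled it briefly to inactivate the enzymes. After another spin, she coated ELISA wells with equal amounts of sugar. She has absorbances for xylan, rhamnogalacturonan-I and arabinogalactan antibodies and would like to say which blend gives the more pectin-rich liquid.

Her comparison needs liquid that has never been boiled. In digests of un-pretreated grass, even brief heating can take away a large share of the arabinogalactan and rhamnogalacturonan-I response. The suspected cause is precipitation of proteins joined to these glycans. If that is right, removing the biomass first offered no protection, and her second spin discarded them. Equal sugar loading cannot bring them back.

For the repeat, she should cool the digests on ice for 5 minutes, centrifuge at 4 °C for 15 minutes at 4,000 × g, and filter cold through low-binding 0.2 µm membranes. She should snap-freeze aliquots, keep them at −80 °C, assay one for total sugar, and coat 300 ng of glucose equivalents per well from another thawed on ice.

The size of the loss is poorly established and may depend on the buffer. Replicate enzyme-free miscanthus controls, some heated and some kept cold, will show which antibody groups tolerate heat. Wherever they differ beyond replicate variation, she should report the unheated readings.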